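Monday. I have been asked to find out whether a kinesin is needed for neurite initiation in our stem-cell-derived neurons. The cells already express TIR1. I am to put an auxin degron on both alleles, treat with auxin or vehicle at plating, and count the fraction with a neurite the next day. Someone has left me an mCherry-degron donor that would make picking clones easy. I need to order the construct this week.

My answer rests on the gap between auxin and vehicle, so the tagged kinesin has to work beforehand. Adding mCherry could weaken it enough that initiation is already impaired, and then even perfect depletion might show nothing. I don't need to watch the motor, so I'll order just a linker, a minimal degron and HA. That means sorting on transient fluorescent Cas9, genotyping clones and checking depletion by HA blot. Even HA isn't guaranteed harmless, so I'll count neurites in the untagged parent alongside, with and without auxin.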